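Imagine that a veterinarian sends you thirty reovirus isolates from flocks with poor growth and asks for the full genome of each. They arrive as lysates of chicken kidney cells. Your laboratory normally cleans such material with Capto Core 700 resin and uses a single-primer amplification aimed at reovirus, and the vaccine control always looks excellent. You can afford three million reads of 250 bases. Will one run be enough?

With two steps that favor the virus, you might expect mostly viral reads. For field isolates, expect about 1–5%. The resin holds back only things smaller than roughly 700 kDa, so big host RNAs probably travel with your virus, and the primer is not choosy enough to ignore them. Your control, being adapted to culture, can mask all of this.

So make host rRNA depletion part of the routine. Take the extracted RNA, before any reverse transcription, and bind DNA probes to chicken 18S, 28S and mitochondrial RNAs. RNase H cuts the bound RNA, DNase I clears the probes, and beads recover what remains. Now the virus usually supplies most reads.

Let us do the arithmetic. You want 200 × 23,500 bases, divided by read length, pass fraction and viral fraction. With two-thirds passing, your run holds two isolates at 2% viral, about fifty at 50%, and about ten at 10%. Use that last figure for unfamiliar isolates. The evidence is slim, so map a pilot before committing all thirty.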